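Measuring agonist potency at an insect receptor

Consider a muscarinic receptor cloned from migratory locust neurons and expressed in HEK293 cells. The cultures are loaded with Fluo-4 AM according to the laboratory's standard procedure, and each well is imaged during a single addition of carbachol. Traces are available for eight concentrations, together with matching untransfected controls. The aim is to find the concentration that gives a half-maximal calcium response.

The signal arises when cellular esterases release the indicator into the cytosol, where it binds calcium. Whether it stays there depends on the host cell. Cultured locust neurons rapidly sequester and expel several AM dyes, so work on them should begin with Cal-520 AM and an ionophore check.

In this assay, only the receptor comes from the locust, and Fluo-4 AM works routinely in HEK293 cells. Keep the existing dye. Subtract background, compute (F − F₀)/F₀ against the pre-addition baseline, account for any endogenous response using the controls, and fit a sigmoid to peak response against log concentration.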